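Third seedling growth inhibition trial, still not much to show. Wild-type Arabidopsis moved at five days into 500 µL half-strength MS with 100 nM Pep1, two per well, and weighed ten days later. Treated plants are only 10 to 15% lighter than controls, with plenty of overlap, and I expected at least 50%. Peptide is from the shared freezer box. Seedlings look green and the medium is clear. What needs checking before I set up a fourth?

Check the peptide first. A shared stock may be degraded, mislabelled or weaker than stated, and 100 nM leaves little margin.

1. Confirm that it is Arabidopsis Pep1 and recheck the dilution. Compare it with a fresh or independently proven stock at 100 nM and 1 µM, using leaf disc ROS for a next-day answer. If only the new stock works, replace the old one and freeze single-use aliquots in low-binding tubes.
2. The dose may simply be too low. Pep1 inhibits roots more strongly than shoots, and 1 µM is commonly used for clear weight differences. Add it to cooled medium, replace that medium every three days or so, and measure primary root length too.
3. Your controls may be running out of medium, which compresses the difference. Two seedlings in 500 µL for ten days is tight, so use one in 1 mL with 1% sucrose, and check whether control wells have been drying down.
4. Retained liquid can hide the effect, so blot consistently and weigh immediately, using at least twelve size-matched seedlings per treatment.

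Make the fourth trial a small comparison of both stocks at both doses, with untreated wells and 100 nM flg22. If flg22 also fails, look at growth conditions and seed identity, remembering that Ws-0 cannot respond to it. If only Pep1 fails, try fresh Col-0 seed and score roots on vertical plates containing 1 µM peptide.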